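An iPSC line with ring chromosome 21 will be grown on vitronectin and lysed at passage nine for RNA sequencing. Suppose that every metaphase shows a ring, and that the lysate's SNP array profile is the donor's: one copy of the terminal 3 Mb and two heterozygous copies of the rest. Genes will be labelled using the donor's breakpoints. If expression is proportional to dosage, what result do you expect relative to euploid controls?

Model answer: Applying a donor's breakpoints to a cultured ring would ordinarily be doubtful. Rings can rearrange or disappear in iPSCs, probably through tangling and breakage of sister copies, and banding can miss large losses. Labels then fail because the cells supplying the RNA no longer have the donor's copy number.

Here, however, the array describes the very lysate being sequenced, and it agrees with the donor. No divisions separate the DNA measurement from the RNA measurement, so the breakpoints can be used as planned.

Expressed genes in the terminal 3 Mb should average half the control level, a log2 fold change near −1. Those on the rest of chromosome 21 should average the control level, a log2 fold change near zero.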